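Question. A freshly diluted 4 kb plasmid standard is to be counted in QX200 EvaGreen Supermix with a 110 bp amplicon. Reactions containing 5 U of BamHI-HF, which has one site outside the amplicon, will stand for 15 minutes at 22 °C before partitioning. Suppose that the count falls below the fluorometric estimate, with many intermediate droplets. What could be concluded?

Model answer. The procedure takes for granted that an enzyme works away from its customary buffer and temperature. Whenever such a step goes uninspected, its failure can be mistaken for a property of the sample.

Here the step is linearization. Plasmid that stays supercoiled can amplify poorly, giving intermediate droplets and too few positives. One could therefore wrongly mark down a good standard, and no conclusion about its concentration is yet justified.

Indeed, for unknown reasons, BamHI-HF leaves plasmid mostly supercoiled in this supermix at room temperature, although it cuts at 37 °C. Incubate about 140 ng of plasmid with 5.5 U in 22 µL of 1× mix for 15 minutes at each temperature. Run a gel with uncut plasmid and an own-buffer digest as controls. Recount using the condition that shifts the fast supercoiled band to the linear 4 kb position.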